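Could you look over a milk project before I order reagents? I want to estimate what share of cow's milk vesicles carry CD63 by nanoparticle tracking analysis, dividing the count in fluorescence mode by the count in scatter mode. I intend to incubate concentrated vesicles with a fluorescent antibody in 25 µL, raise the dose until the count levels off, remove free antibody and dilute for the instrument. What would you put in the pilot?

I would add a second incubation volume, because a count that levels off does not prove that staining is complete. In flow cytometry of certain melanoma vesicles, an anti-CD63 antibody at 10 µg/mL detects about fourfold fewer positives when 1 × 10^7 labelled vesicles are stained in 25 µL instead of 100 µL, yet doubling the dose gives no significant gain. Whether milk vesicles read by tracking do this is unknown, so test it directly.

1. Divide one preparation into six equal aliquots at your intended input. The melanoma figure counts only fluorescent vesicles seen by a cytometer, so it does not translate directly to your scatter count.
2. Stain three in 25 µL and three in 100 µL at one antibody concentration. At 10 µg/mL, that means 250 and 1,000 ng.
3. Give both sets 45 minutes at room temperature, unfixed, alongside matched isotype controls.
4. Remove free antibody identically, and read at the same final dilution and camera settings.

If the positive shares match, keep 25 µL at that input. If the larger volume gives more, run the milk samples in 100 µL.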